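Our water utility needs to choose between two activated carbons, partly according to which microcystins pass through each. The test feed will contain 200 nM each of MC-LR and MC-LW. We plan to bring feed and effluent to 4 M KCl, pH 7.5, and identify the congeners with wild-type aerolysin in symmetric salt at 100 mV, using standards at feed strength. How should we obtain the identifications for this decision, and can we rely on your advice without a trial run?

You can adopt the settings for the standards directly, but the feed and effluents need checking.

Use 50 nM MC-LR and at most 25 nM MC-LW as separate standards. Both loadings work. MC-LW gives two-level blockades that often fail to clear at just 50 nM, so your feed is well into excess. A carbon that lets much of it through could yield the least readable trace, and you could miss the breakthrough. Dilute the portion of feed you measure at least eightfold, keeping KCl at 4 M. Dilution is known to restore usable events for both congeners.

Record everything at 160 mV, which distinguishes them by depth, though it isn't a proven optimum. Qualitative evidence shows MC-LW events to be too long and sparse at 100 mV.

You cannot know the effluent concentrations in advance, and MC-LR behaviour between 50 nM and 2 µM isn't established. Record each effluent before and after dilution, with salt and voltage unchanged. Keep the original if both traces have single-level events that clear. If the stepped or uncleared share falls, judge that carbon from the diluted run.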